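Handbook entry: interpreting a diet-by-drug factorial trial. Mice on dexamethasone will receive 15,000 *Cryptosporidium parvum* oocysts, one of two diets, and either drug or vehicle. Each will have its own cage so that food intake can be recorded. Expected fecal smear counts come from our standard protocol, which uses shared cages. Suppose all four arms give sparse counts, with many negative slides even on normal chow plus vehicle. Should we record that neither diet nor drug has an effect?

The detail that matters is one mouse per cage. In this model, isolated mice shed less often and far less than grouped mice, for unknown reasons.

1. Check the vehicle controls first, because sparse shedding leaves little to reduce.
2. Repeat with four mice per cage, where nearly all shed, recording food intake by cage.
3. Sample each mouse repeatedly and average its counts, since cagemates vary widely.
4. Randomize several cages to each combination and analyze cage means, because cagemates are not independent.

Record the trial as inconclusive and rerun it in groups.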